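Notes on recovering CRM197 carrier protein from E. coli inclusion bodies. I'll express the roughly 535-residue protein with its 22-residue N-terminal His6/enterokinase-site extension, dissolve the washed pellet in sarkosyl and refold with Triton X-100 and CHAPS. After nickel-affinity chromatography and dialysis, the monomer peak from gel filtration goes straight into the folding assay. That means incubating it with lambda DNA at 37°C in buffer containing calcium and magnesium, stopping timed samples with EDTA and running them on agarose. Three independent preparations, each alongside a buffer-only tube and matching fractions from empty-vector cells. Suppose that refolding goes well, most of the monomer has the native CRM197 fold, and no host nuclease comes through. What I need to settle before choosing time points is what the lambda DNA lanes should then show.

Your protein leaves sarkosyl, refolds among milder detergents and then passes through nickel chromatography, dialysis and gel filtration before meeting DNA. Those steps should remove most of the detergent and imidazole. Carryover would have to unfold the protein or tie up much of the added calcium and magnesium to matter, which is unlikely for a freshly isolated, native monomer.

At 37°C it then meets DNA and the cations associated with its nuclease activity. The G52E substitution disables ADP-ribosylation, but CRM197 preparations retain a separate, cation-dependent DNase activity, so being nontoxic does not predict intact DNA. Whether that activity is intrinsic has been disputed, which makes your empty-vector fractions valuable, although they cannot exclude an enzyme that travels bound to CRM197.

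The molecule also still carries its 22-residue extension. To change the outcome, that tail would have to disrupt the fold or block DNA access almost completely. You have stipulated a native fold, and a short, flexible terminal tag is much more likely to alter the rate modestly than to abolish cleavage.

I would expect the sharp 48.5 kb lambda band at time zero to fade into a smear that moves toward smaller fragments with time, without a defined ladder. The buffer-only and empty-vector lanes should stay intact. The activity is weak compared with DNase I, so start with microgram amounts of protein and sample at 0, 15 and 30 minutes, then at 1, 2, 4 and 8 hours and overnight, using EDTA in excess of both cations. Digestion would be consistent with successful refolding, but would not measure the fraction folded.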